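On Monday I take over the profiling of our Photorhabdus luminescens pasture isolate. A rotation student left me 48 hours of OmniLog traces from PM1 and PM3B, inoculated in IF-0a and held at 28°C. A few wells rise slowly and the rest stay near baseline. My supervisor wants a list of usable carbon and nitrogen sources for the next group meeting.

Most people would try adding vitamins, but that leaves the cells in IF-0a, a reported inhibitor of Photorhabdus growth and respiration. I will first switch to M9 salts lacking ammonium. PM1 needs organic nitrogen, since inorganic forms failed to support the tested strains, so it gets 0.05% Casamino Acids. PM3B gets 20 mM mannose alone, and I will judge success by glutamine rather than ammonia. The inhibition is thinly documented, so I will also run both fluids side by side, each containing both supplements, and see whether IF-0a lags.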